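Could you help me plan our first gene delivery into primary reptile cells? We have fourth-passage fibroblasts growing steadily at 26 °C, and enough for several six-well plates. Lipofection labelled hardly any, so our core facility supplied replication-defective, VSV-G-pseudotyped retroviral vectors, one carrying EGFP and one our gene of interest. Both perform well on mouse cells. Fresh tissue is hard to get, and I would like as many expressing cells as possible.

Most people would infect at 26 °C to spare the cells any heat stress, but that gives away much of the efficiency. These vectors work better at mammalian temperatures, possibly because enzymes such as integrase need the warmth, although that explanation is untested. Plan on one night at 37 °C, with all growth before and afterwards at 26 °C.

Start with an EGFP pilot at 26, 30 and 37 °C, using replicate wells and identical vector batch, dose and exposure time. At each temperature, include vector-free wells with and without polybrene so that you can tell heat injury from reagent toxicity. Work at biosafety level 2.

1. Let the cells reach about 40% confluence at 26 °C.
2. Give each well 2 mL of a mixture of equal parts filtered supernatant and complete medium, containing 4–8 µg/mL polybrene.
3. Put each plate at its assigned temperature in humidified 5% CO₂ for 16 hours. Anything from 12 to 20 hours is reasonable.
4. Exchange the inoculum for 2 mL of fresh medium and bring every plate back to 26 °C.
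5. Count green cells at about day three and again between days five and seven, because these cultures divide slowly.

Use whichever condition yields the most living, fluorescent cells that resume dividing. I expect that to be 37 °C, with perhaps a third of cells positive, but the evidence is narrow and concerns sea turtle fibroblasts, so let your pilot decide. Should the warmed cells suffer, shorten the exposure or settle for 30 °C. Should delivery disappoint, verify the temperature before concentrating vector or adding polybrene.

Then repeat with your gene, confirm its product by protein or activity assay, and compare morphology and karyotype with the parental culture. Tolerating one warm night does not mean the cells can live at 37 °C.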